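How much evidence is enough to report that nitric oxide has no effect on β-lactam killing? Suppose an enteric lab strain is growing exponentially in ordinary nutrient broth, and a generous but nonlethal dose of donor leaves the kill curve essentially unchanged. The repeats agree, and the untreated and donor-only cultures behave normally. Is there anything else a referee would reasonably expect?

I would expect a second medium, a positive control and a membrane potential measurement. Enteric bacteria in rich broth appear to retain much of their proton motive force under NO, so even a reproducible negative can miss substantial tolerance elsewhere.

The medium matters most. Culture and expose the strain in minimal salts with 0.4% glucose, holding doses, density and aeration constant. Confirm that the antibiotic still kills, then calculate log10(fraction surviving donor plus antibiotic / fraction surviving antibiotic) for each medium.

Next, substitute an uncoupler for the donor. CCCP at approximately 50 µM, adjusted to be nonlethal, should protect even in broth.

Then compare how far 15 minutes of NO raises DiSC3(5) fluorescence. Use 1 µM dye, buffer containing amino acids or glucose to suit the culture, and untreated and depolarized benchmarks.

If glucose cultures depolarize more and survive better, report tolerance that varies with medium. This pattern rests on limited imipenem data, and growth arrest might contribute, so monitor growth. Whatever happens, state the medium in your claim.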